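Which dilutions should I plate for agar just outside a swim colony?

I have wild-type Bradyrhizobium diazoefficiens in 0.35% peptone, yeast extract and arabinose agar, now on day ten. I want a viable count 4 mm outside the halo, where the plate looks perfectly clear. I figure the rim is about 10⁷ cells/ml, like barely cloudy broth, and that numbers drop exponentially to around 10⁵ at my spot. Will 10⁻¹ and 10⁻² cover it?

Plan for about 10⁷ CFU/ml at that spot, roughly 100 times your estimate. Both of your dilutions would probably give confluent drops.

A thin, hazy layer of agar can conceal far more cells than a tube of broth, and some swimmers appear to run ahead of the visible front. Their relative importance is unknown, but neither your rim density nor your steep decline is safe to assume.

Put 100 µl of agar in 900 µl of sterile diluent, vortex for 30 seconds, shake for 10 minutes and vortex again. That tube is already 10⁻¹. Plate triplicate 20 µl drops from 10⁻² through 10⁻⁶ and count at about five days. CFU/ml equals colonies divided by (0.02 × total dilution), so expect around 20 per drop at 10⁻⁴.

Use an uninoculated plate as your blank, and collect outer samples before inner ones. The 10⁷ figure is a rough guide from one strain, and is inferred for solitary colonies. Check it by sampling several distances, continuing outward until nothing is detectable.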